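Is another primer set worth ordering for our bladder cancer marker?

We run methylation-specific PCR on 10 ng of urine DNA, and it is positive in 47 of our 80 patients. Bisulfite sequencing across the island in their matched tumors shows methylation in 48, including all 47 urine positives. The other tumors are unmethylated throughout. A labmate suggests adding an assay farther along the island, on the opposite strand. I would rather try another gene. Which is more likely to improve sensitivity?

Go with another gene. Your labmate's idea pays off when patients have methylated tumors but their urine supplies so few tumor fragments that one assay often misses them. Another region or strand then samples different molecules, and the combined yield can approach what independent tests would give.

Your matched tumors show that this is hardly happening. You already detect 47 of the 48 patients who carry the marker. Another assay at that island could recover one more, moving sensitivity from about 59% to 60%. The remaining 32 tumors have no methylation there to detect, and the extra assay would bring another opportunity for false positives. A forecast based on independence would be misleading here.

Screen tissue from those 32 tumors for other methylated islands, and choose a candidate with low background in noncancer specimens. Design a short amplicon and test it in patient and control urine. Keep it if the added cancers justify the added false positives, then set the panel threshold for your target specificity and confirm it in new patients.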